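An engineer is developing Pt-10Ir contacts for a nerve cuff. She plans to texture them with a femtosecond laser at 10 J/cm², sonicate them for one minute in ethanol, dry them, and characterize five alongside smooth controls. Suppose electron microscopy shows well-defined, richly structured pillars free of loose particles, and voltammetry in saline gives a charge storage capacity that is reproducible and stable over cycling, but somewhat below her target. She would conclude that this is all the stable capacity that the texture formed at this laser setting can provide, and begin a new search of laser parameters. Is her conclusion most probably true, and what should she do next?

Her conclusion concerns the texture that the laser forms, but her measurements concern the texture left after sonication and drying. Agreement among five contacts makes random processing variation an unlikely explanation for the shortfall. Ethanol residues can suppress platinum electrochemistry, but their removal would usually appear as a changing voltammogram. Trapped air could hide some area, although reproducible, steady values make that a weaker suspect.

The cleaning step is harder to dismiss. At 10 J/cm², well above the ablation threshold, the laser both carves pillars and redeposits metal as a fine porous coating. Such material can provide a large share of the electrochemical area while adding little to the visible relief. Cavitation can remove it quickly, potentially including material attached well enough to survive stimulation and ordinary handling. One minute sounds mild, but its harmlessness to this surface has not been shown.

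None of the planned observations would reveal that loss. Stripped pillars would still look well defined and richly structured, their capacity would be stable, and the smooth controls would have no comparable coating to lose. Since every textured contact is sonicated, the effects of laser and cleaning cannot be separated. Some of the removed material may be loose debris that is unacceptable beside a nerve, but removal by ultrasound does not prove that all of it would detach in service, and only a modest gain is needed.

Her conclusion is therefore not established, and there is a good chance that the texture as formed has appreciably more capacity. Whether that extra capacity is durable is less certain. Before searching new laser parameters, she should make contacts at the same setting, rinse them gently, and compare their voltammetry with that of sonicated ones. Any gain should count only if it survives prolonged pulsing and representative handling without shedding particles. If no durable gain appears, the new search is justified.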